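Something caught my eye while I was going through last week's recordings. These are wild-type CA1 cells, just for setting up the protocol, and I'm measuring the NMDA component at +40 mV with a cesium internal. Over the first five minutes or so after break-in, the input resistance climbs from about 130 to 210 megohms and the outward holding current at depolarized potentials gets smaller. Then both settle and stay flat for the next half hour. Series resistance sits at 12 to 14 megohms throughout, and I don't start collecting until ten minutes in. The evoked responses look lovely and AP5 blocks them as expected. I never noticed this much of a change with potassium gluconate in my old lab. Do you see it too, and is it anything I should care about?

That's the normal signature of cesium washing in, and nothing you describe needs fixing. As it diffuses from the pipette into the soma and dendrites, it blocks potassium channels, including some that are open at rest. Input resistance therefore rises, and less outward current is needed to hold the cell depolarized. Potassium gluconate leaves those channels working, which is why you saw much less change before.

Going from 130 to 210 megohms over about five minutes is entirely reasonable for a CA1 pyramidal cell. Your steady series resistance argues against resealing, and the flat half hour afterward says the cell has settled. The change actually helps you, because a less leaky membrane gives better voltage control of the dendrites. Some outward holding current will remain at +40 mV, since cesium doesn't block everything.

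Keep your ten minute wait and use it for every group, taking the settled input resistance as your baseline for quality control. Just don't compare that value with your old potassium recordings. The usual criteria will serve, such as excluding cells whose series resistance changes by more than about 20%. It also helps to rest the cell near minus 70 mV between runs and allow the holding current to settle after moving to +40 mV before you stimulate. If AMPA receptors are unblocked, measure the NMDA component about 50 ms after the stimulus, when the AMPA current has largely decayed.

The wait would only need rethinking if you later add pairing LTP, which tends to wash out with prolonged dialysis and is best induced within about ten minutes of break-in. For these measurements, carry on as you are.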